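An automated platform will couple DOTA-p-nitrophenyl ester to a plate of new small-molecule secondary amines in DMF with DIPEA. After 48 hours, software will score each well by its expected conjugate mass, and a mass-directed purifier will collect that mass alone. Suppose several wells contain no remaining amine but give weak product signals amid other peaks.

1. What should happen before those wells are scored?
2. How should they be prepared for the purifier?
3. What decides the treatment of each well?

1. Widen the mass search to amine + 386.18 + 121.02n, for n = 0–3. This coupling can leave conjugate bearing one to three extra p-nitrophenyl groups. Software watching only n = 0 could fail a workable reaction, and the purifier would send the adducts to waste. Wells without adducts need no heating.

2. For heat-tolerant ligands with adducts, the default is stirring at 70 °C for 3 hours before evaporation or acidification. Heat clears the adducts, likely by restoring product, though this is not shown to outperform immediate purification. That experience comes from sulfonated biaryl PD-L1 ligands with piperidine or piperazine linkers, so these new scaffolds need a check. Take two aliquots from each affected well, add an internal standard, and hold one at room temperature and one at 70 °C for 3 hours.

3. Product growth relative to the standard decides it, because vanishing adducts could have become something else. Heat the wells whose product rises more in the hot aliquot, keep the others at room temperature, and only then score and purify the plate.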